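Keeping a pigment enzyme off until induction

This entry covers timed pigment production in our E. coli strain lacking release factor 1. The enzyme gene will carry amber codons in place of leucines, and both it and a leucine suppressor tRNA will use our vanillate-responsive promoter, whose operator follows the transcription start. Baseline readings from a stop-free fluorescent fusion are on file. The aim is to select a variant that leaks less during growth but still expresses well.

1. Retain the operator and put a hammerhead ribozyme between it and the tRNA. Operator RNA left on the 5′ end can destroy suppressor activity despite RNase P, making every variant look silent.
2. Pair the ribozyme's 5′ arm with the tRNA's first several bases, and place cleavage immediately before the mature tRNA. Any intervening bases would remain attached.
3. Add a processable trailer and a terminator, because the 3′ end must also mature.
4. Test active, dead and absent ribozymes with and without vanillate, using a constitutive suppressor to validate the reporter. This is necessary because the approach has narrow support. Native leaders have not been tested as a replacement.
5. Only then screen a stop series that includes ten to fifteen ambers. Without release factor 1, expect even that many to lower leak only about threefold, with little loss of output.
6. Using fluorescence per optical density, calculate leak reduction as uninduced stop-free over uninduced variant, and retention as induced variant over induced stop-free. Keep the fewest stops that meet your leak limit.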